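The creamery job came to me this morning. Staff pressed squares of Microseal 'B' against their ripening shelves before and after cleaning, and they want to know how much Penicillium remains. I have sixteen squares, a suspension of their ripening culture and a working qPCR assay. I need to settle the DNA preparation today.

I could soak the spores off in ethanol and extract the dried residue, but that can lose the whole signal and make dirty shelves look clean. Since this adhesive survives beating, I'll put loosely folded 3 × 1 cm pieces straight into PowerSoil Pro tubes with 800 µL of lysis buffer, bead-beat them and finish the kit. That should yield about as much DNA as free spores would. Shelf lifts need their own check, so first I'll compare culture dried onto film with an equal aliquot pipetted directly into a bead tube.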